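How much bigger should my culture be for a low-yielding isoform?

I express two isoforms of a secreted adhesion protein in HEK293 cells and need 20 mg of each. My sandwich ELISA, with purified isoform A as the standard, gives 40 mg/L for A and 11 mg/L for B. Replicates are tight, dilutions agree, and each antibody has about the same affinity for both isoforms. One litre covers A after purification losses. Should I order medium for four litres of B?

Your figures arise from two successive events: one antibody captures the protein, and a second detects what has been captured. Testing each antibody alone misses that combination. Capture may reshape a distant detection site in one isoform, so equal concentrations can read as much as roughly fourfold apart. A constant bias leaves both replicates and dilutions in agreement. Hold the order until you have checked B.

1. Purify a little of both isoforms from your usual HEK293 process. Quantify them by A280, using their respective extinction coefficients.
2. Dilute both in blank spent medium on one plate, fit four-parameter logistic curves, and check parallelism. Parallel curves can still be offset.
3. Calculate r = B's apparent concentration on A's curve / B's known concentration.
4. Reread B against its own curve. Use 11 / r for the old harvest only if r holds across dilutions.
5. Confirm recovery of about five spike levels over several days.

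If r were 0.25, you would already have 44 mg/L, and one litre should do. Evidence is too limited to predict your factor or its direction, so size the culture from your own measurement.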